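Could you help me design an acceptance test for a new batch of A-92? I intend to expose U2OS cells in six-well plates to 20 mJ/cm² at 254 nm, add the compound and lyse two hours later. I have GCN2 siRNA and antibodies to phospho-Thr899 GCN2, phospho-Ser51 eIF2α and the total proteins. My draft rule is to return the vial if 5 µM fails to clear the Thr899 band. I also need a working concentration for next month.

An effective dose of A-92 can leave the Thr899 band nearly unchanged. In irradiated U2OS cells, about 5 µM prevents the GCN2-dependent increase in phospho-eIF2α while largely sparing autophosphorylation, so your rule could reject a good vial. Agreement between laboratories is incomplete, and your test should establish how both bands behave at your bench.

Set up vehicle and 1.25, 2.5, 5, 10 and 20 µM, each in irradiated and mock-irradiated wells, with your two-hour incubation. Keep the whole unirradiated series, since around 20 µM the compound raises phospho-eIF2α without any light. Add wells with GCN2 siRNA or control siRNA, with and without UVC.

Blot with all four antibodies, and use total GCN2 to confirm the knockdown. Express each lane as phospho-eIF2α over total eIF2α. Call the unirradiated vehicle value B, the irradiated vehicle value U, and the irradiated value at a given dose D. The share of the response that survives is (D − B) / (U − B). Make sure U is clearly above B before interpreting it.

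Expect a good knockdown to remove the UVC response, making your target about zero. If a rise survives thorough depletion, use that level as the floor, since PERK, PKR and HRI can also phosphorylate Ser51.

Next, plot the surviving share beside Thr899 over total GCN2. If the curves descend together, either will serve for dosing. If Thr899 stays high, it might be maintained by a little remaining activity, or it might carry slowly removed phosphate from before the drug acted. Neither would be grounds for a return.

Accept the batch if it brings the eIF2α response to your target at a concentration that leaves unirradiated cells at baseline, and take the lowest such concentration as next month's starting dose.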